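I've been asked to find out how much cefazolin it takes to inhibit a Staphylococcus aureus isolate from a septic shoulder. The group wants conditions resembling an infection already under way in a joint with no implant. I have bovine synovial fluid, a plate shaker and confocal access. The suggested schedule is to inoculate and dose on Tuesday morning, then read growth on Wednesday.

That schedule would treat the cells before they gather. Shaken in joint fluid, S. aureus makes microscopic aggregates and then, within hours, clumps I could see unaided. An infected shoulder can contain both.

In bovine fluid, inhibition can take about 4–30 times the broth concentration, and waiting six hours typically adds another severalfold. Still, labs disagree, and methicillin-resistant strains can become more sensitive to cefazolin in artificial joint fluid. I need to measure the direction for this isolate and bottle.

First I'll shake about 10^5 colony-forming units/ml at 37°C and 200 rpm, looking hourly and imaging with SYTO 9 stain at 2, 6 and 9 hours and overnight. If nothing aggregates, fluid versus broth is enough.

Otherwise, I'll dose intact cultures at each size, matching loads and including immediately dosed broth and fluid controls. For counts, I'll break up spare wells by sonication followed by proteinase K, confirming separation by Gram stain. After 24 hours I'll compare inhibition and killing, and give each size its own result unless both measures agree.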